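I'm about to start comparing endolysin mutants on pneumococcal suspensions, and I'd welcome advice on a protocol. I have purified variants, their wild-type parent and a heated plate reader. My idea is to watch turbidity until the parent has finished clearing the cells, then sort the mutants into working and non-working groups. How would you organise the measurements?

Keep recording every mutant that is still flat when the parent finishes, with enzyme-free cells beside it. A slowed endolysin can leave pneumococci looking untouched and then clear them quickly. Pal mutants with serine replacing non-catalytic cysteines wait an hour or more when reductant is absent, while their parent shows no detectable lag. At least one reaches roughly wild-type killing by three hours, and your rule would put it in the non-working group.

Use one enzyme concentration and one buffer, since each influences the lag. Three hours is enough for those Pal mutants, though it isn't established as the right length for others. Check your own cutoff by following an apparently inactive mutant for three hours under your normal conditions. Untreated cells lose turbidity too, so the sign of missed activity is a late drop well below the control.

Correct for that background loss, keeping the raw curves in view, and fit finished drops to a Boltzmann sigmoid. Replace your two groups with separate values for lag and maximal rate, and describe the remaining flat mutants as showing no lysis at the stated dose and duration.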